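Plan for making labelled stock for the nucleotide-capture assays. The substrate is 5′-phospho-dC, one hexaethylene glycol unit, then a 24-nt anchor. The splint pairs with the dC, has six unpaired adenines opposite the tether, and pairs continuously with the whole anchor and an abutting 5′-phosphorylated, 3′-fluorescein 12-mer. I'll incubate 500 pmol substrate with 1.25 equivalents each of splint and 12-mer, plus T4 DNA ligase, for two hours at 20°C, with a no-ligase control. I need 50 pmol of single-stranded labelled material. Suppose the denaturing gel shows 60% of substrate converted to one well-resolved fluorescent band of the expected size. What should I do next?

Sixty percent of 500 pmol is 300 pmol, so I need to recover only a sixth of the product. Even a mediocre gel elution, returning a third, would give me 100 pmol. Pushing the conversion higher would buy nothing I need, provided the band is the right molecule.

Could the odd structure at the tether have misdirected the ligase? The junction I want lies at the other end of the anchor, 24 base pairs from the glycol unit and the unpaired adenines, with twelve more pairs beyond it. That is an ordinary nick in a duplex that should be stable at 20°C. The fluorescein blocks the 12-mer's 3′ end, so it cannot add repeatedly, and a fluorescent band of the expected size, absent without ligase, is just what the intended join should give.

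The phosphate on the dC deserves a thought, because I want it intact for the capture assays. In principle it could be adenylated or joined to something. But it sits on a single base pair beyond a flexible linker, with no upstream strand forming a nick, which gives the ligase very little to grip. Circularization would consume the anchor's 3′ hydroxyl and leave an unlabelled molecule, while dimers would run much higher. I see no reason to add an assay for these.

That leaves getting it single-stranded. The splint is about 43 nucleotides long, and my product is 37 plus tether and dye, so they will run in the same general region, and the splint won't show by fluorescein. A denaturing gel long enough to resolve the product cleanly should separate them, and a stained splint-only lane at the edge will tell me where to avoid cutting.

I'll run the rest of the reaction on a preparative denaturing gel with that marker lane, excise the fluorescent band tightly, elute, desalt and quantify it. I'm quite confident this batch will supply the 50 pmol, so I'll purify it without further optimization.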